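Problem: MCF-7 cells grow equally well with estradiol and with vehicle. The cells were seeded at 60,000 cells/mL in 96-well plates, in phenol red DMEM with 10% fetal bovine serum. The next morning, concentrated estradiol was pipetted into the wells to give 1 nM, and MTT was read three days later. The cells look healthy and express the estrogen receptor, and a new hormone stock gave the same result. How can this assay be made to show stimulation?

Likely cause: The cells have spent the whole assay in medium they have conditioned. Unidentified secreted factors accumulate, promote growth and blunt the estradiol response, especially in dense cultures. Saturation by background estrogen is less likely, because 10% serum supplies only about 7 pM estradiol and phenol red contributes little.

Remedy: Remove the old medium at the start of treatment and every day afterward. Re-dosing, raising the dose or adding volume leaves those factors in the well.

1. Seed about 1,000 cells in 100 µL per well and let them attach overnight.
2. Add 5 µL of 1 µM estradiol to 5 mL of fresh, warm medium to make 1 nM. Prepare vehicle medium with matching solvent.
3. Aspirate essentially all the seeding medium, a few wells at a time so that none dries. Immediately run 100 µL of the appropriate medium down the wall.
4. Repeat every 24 hours until readout, including in vehicle wells.
5. Calculate (treated − blank)/(vehicle − blank), and confirm the MTT result with cell counts.

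Verification: Compare daily replacement with unchanged medium at two densities, reading on days two and three and giving each condition its own vehicle. Keep the conditions that sustain a response in subconfluent wells. Controls often grow more slowly with replacement, so inspect them for bare patches that would indicate aspiration losses instead. To test the cause, add one-fifth volume of filtered three-day conditioned medium at each change, with fresh medium added to comparison wells. A smaller response points to secreted factors.

Limits: The supporting evidence is narrow and comes mainly from short assays in larger wells. The gain varies among subclones, so measure it in yours. These conditions weaken inhibition by fulvestrant and may not suit antiestrogen assays. Experiments that require estrogen deprivation still need stripped serum.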